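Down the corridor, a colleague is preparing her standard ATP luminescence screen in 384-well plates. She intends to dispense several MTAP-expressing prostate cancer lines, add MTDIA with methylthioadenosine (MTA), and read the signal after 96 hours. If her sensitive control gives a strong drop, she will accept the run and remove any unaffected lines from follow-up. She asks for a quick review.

Her rule would discard responders. Prostate lines given MTDIA and MTA look resistant after four days, although nanomolar doses inhibit them by day 12. Reading ATP does not remove that delay, and a quick control does not show that the others have had long enough. She should treat for 12 days with 20 µM MTA, include MTA-only cultures, refresh compounds every 48 hours and replate into larger vessels every four days. She can then read equal fractions of each culture, and remove only lines whose day-12 signal still matches MTA alone.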